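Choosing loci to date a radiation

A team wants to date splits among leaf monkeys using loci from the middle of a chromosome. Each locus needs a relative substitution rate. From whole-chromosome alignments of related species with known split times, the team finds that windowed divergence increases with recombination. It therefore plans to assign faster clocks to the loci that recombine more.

That adjustment could run backward. Rapidly diverging, highly recombining ends can conceal an interior where substitution slows as recombination rises, possibly through purifying selection. Before assigning clocks, plot divergence along the chromosome. If the ends turn upward, recompute each reference pair's divergence–recombination covariance in the middle half, varying the cutoff, and plot it against split time. A negative, declining covariance calls for slower clocks at high-recombination interior loci. Faster clocks would make their dates too young. Evidence for this reversal is mixed, so check every chromosome that supplies loci.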